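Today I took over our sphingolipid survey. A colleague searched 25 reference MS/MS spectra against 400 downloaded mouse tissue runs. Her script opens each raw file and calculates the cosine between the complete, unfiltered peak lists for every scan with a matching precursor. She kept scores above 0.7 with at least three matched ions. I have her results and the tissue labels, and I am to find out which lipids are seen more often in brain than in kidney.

I should join the tissue labels and count from the scores I have. Reported cosines need recomputing when a fast indexed search has compared simplified spectra, since omitted peaks can probably let poor matches through. Her script already used every peak in the original scans, so repeating the calculation would return the same numbers.

I will count each sample once per lipid, divide by the number of samples from that tissue, and plot brain beside kidney. I will describe the matches as putative and avoid reading a missing match as absence.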